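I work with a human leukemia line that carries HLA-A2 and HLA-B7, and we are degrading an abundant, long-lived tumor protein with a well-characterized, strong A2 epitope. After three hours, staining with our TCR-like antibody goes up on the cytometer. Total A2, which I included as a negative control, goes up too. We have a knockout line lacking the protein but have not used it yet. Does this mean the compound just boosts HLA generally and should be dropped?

It does not show that yet. Class I needs peptides for export and stability, and they can be in short supply. Suddenly degrading a plentiful protein with a strong A2 epitope could therefore increase total A2. The supporting evidence is limited and comes from mouse cells, so test it in yours.

Give degrader and vehicle to both your line and the knockout. Sample from 30 minutes to a day, including two hours, since presentation can fade early. Measure the protein, the complex, A2 and B7 with allotype-specific antibodies, after confirming that B7 does not bind the epitope. If available, include a nondegradable version of the protein, which should not respond.

An A2-only rise that is absent from the knockout supports extra peptide supply. A rise in the knockout indicates an antigen-independent effect. If both allotypes rise only in expressing cells, consider other epitopes or effects of losing the target.

Subtract stained knockout background from the complex signal, then calculate 100 × (1 − vehicle/treated) for the degrader-dependent percentage. Report A2 separately, because dividing by it would shrink the induction.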